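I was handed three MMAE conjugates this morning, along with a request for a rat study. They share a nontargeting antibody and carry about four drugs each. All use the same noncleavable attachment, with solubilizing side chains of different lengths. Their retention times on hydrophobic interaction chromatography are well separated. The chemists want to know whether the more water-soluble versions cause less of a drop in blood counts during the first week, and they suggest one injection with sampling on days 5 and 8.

My first thought is whether a week is long enough. It can be too short when the aim is to compare a linker that neutrophil proteases cut with an equally hydrophobic one that they cannot. That kind of injury seems to accumulate, and I would want four weekly doses with a readout on days 22 to 29.

These three all have the same noncleavable attachment, however, so there is no difference in cleavage waiting to emerge. They vary in hydrophobicity, and the chemists are asking about the acute injury that appears to follow it. Their single-dose design fits, and I will use it.

1. I will confirm loading and check each batch for aggregates.
2. I will compare nonspecific binding by keeping fluorescently labeled samples in plasma for 96 hours at 37 °C, then measuring high-molecular-weight material on a size-exclusion column.
3. I will assign five rats each to vehicle and the three conjugates, with one intravenous injection on day 1. I will pencil in 10 mg/kg and review our tolerability records first, because hydrophobic conjugates can hit the marrow hard at that level.
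4. I will count reticulocytes and neutrophils on days 5 and 8, and save plasma for antibody exposure, since faster clearance could complicate the ranking.
5. I will collect sternum and femur on day 8 for myeloid and erythroid grading.
6. I will express counts relative to vehicle and set them beside retention time and plasma binding.

If suppression eases as the conjugates become more hydrophilic, the chemists have their answer. If all three flatten the counts, I will need a lower dose to rank them. If none moves the counts, I will report that they are indistinguishable at this dose. The link with hydrophobicity is correlational, so I will let the measurements set the order, and my report will describe first-week tolerability. I can book the animal room for eight days.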